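You might conclude that a horse virus's Rev protein must self-associate to export any of its RNA cargoes, since a mutation blocking association stops even short ones. But that mutation also disrupts Rev's localization to the nucleus. Add a nuclear targeting signal, and short transcripts regain expression without association being restored.

The fly receptor Robo3 sets a similar trap. A domain replacement meant to stop its cleavage leaves cleavage intact in cultured cells, while removing its grip on a partner that boosts surface levels. With either mutant, collateral damage can masquerade as the requirement being tested.

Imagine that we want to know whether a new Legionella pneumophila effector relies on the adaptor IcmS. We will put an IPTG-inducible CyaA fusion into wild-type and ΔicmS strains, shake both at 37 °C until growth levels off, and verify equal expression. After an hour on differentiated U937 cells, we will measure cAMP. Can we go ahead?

Once more we're trusting a mutant to be normal in every other respect, and any hidden fault will enlarge our effect. Rev needs its location, Robo3 its partner, and our effector needs DotL, the secretion system's coupling protein. As it happens, cells without IcmS degrade DotL when they enter stationary phase. We could report adaptor dependence when we had merely damaged the exporter.

So change the harvest first. Equal growth phase isn't enough, because only one strain loses DotL. Fortunately, exponentially growing cells can already secrete. Run adaptor-independent RalF alongside, expecting equal export from both strains. Give IPTG for about 2.5 hours from early exponential phase, and take the cells in late exponential phase, before your blots show DotL fading.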